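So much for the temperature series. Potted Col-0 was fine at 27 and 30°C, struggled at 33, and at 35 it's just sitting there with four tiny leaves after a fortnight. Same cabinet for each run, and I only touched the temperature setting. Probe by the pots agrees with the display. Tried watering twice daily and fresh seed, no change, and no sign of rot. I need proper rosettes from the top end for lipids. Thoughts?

I'd suspect dry air first. Col-0 can make rosettes at 35°C, though it won't set seed, but above about 32°C it needs high humidity. There are three things to address:

1. Changing only the temperature also increases evaporative demand, so leaves can lose water faster than roots supply it, however often you water. Log humidity at plant height and hold at least 80% throughout, using a humidifier or vented lid.
2. Unbroken heat is especially hard on seedlings. Establish them for a week at 17°C, then allow 25 to 30 days in the heat before harvesting expanded leaves.
3. Leaves and compost may be hotter than your air probe. Check both, keep light near 120 µmol/m²/s, and return to watering as needed so the roots get air.

The 80% figure is only a starting point, so test a week at 35°C with established plants, half covered and half open, checking that the lid adds no heat. If only the covered plants grow, rerun 33 and 35°C humid, aiming for a similar vapour pressure deficit across the series.

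If both stall, make 30 to 31°C the top of the continuous series and try 35°C days with 25 to 28°C nights. Or grow plants at 22°C for three weeks, give them two days at 28 to 30°C, then three to five days at 35°C. Such short shifts understate acclimation, as leaves retain lipid made beforehand, so harvest young, green leaves and apply the same schedule at every temperature you compare.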